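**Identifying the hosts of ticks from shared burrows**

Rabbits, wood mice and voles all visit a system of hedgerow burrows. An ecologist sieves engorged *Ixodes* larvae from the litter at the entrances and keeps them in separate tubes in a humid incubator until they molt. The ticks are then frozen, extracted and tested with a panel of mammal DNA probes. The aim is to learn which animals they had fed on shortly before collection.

Host DNA in a tick can come from any meal it has taken, because blood is digested inside midgut cells where remnants persist through molting. Interpretation therefore begins by counting meals.

An unfed adult has taken two. Its larval meal can survive both molts and may be detected about as often as its nymphal meal, sometimes alone. A single host then cannot be assigned to a stage, and two hosts may both be genuine. Findings on this differ among laboratories, so anyone testing adults should check with ticks reared on different blood at each stage.

The burrow ticks were collected as engorged larvae and never fed again. Their only meal is the one of interest, so the ordinary interpretation applies.

Assay each extract in triplicate with negative controls, and assign each detected host to the larval meal. Investigate any tick with multiple hosts for contamination or interrupted feeding. Count each host once per tick, divide its detections by all host detections, and report the results as shares of detected larval meals.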